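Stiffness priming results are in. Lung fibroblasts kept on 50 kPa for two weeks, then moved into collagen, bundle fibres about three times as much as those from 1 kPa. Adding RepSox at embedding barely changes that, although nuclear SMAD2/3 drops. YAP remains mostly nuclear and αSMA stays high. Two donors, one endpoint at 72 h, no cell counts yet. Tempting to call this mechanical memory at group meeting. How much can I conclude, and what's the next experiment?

You can say that the effect of stiff priming persists for 72 hours in two donors despite reduced nuclear SMAD2/3. I'd call it "consistent with mechanical memory". Unequal cell numbers or leftover αSMA could also explain it, TGFβ may have mattered during priming, and nuclear YAP is so far a correlation.

Don't claim ALK5 independence yet. At high doses, some ALK5 inhibitors can drive bundling themselves while silencing SMAD. Whether RepSox does is uncertain.

1. Before the meeting, count nuclei in your existing images and compare bundling at similar local density. Stiff-primed cells may simply proliferate more.

2. Next, test persistence. Prime for two weeks on 50 kPa, move to 1 kPa for 0, 3, 7 or 14 days, then embed equal numbers. Include always-soft and always-stiff controls, passaged alike, and ideally a third donor. Measure bundling, cell number, YAP and αSMA at 24 and 72 hours. The soft interval matters because cells stiffen collagen as they pull, which can sustain their own activation.

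3. Alongside, titrate RepSox down in threefold steps on both control groups, without added TGFβ. Suspect the drug if a lower dose suppresses bundling better, or any dose raises it above vehicle.

4. If the priming effect persists, test the mechanism with YAP/TAZ siRNA after priming, or a TEAD inhibitor if transfection is poor. Separately, give RepSox during priming to ask whether TGFβ signalling establishes the state.

Elevated bundling per cell after a week or two on soft substrate would justify calling it memory. If it fades within days, call it carryover.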